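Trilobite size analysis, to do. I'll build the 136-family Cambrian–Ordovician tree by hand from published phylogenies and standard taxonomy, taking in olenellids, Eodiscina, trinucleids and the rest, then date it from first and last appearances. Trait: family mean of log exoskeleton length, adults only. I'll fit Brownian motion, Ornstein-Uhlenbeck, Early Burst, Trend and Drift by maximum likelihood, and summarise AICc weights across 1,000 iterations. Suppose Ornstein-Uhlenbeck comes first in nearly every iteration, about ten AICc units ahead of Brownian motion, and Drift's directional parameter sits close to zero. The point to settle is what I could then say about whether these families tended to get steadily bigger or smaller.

I first ask what these models need from the tree. They are often applied to living species, whose tips are all the same age, making directional change unidentifiable. My fossil families end at different times across the Cambrian and Ordovician, so Drift has the information it needs. Drift is also the relevant model, since Trend, as usually implemented, describes a changing evolutionary rate.

Could the tiny, uncertainly placed Eodiscina distort things? Misplacing them could inflate apparent change on a few branches and shift the model weights. But they are a small share of 136 families, and being early and small, they would most obviously suggest an increase through time, which I don't see. To conceal a real trend, they would have to cancel it almost exactly across the rest of the tree. That seems unlikely, and refitting without them is an easy check.

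The models also treat tip values and branch lengths as accurate, whereas mine are noisy family means on a hand-built tree. Such noise can favour Ornstein-Uhlenbeck over Brownian motion, even by ten AICc units, and repeated iterations won't remove errors they all share. That limits any claim about an adaptive optimum, but it wouldn't readily erase a sustained direction.

I could therefore say that there is no evidence that these families tended to get steadily bigger or smaller through the Cambrian and Ordovician. Among the models tested, size is best described as fluctuating around a stable central value. I'd report Drift's near-zero estimate with its interval, allowing that individual lineages may still have grown or shrunk.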